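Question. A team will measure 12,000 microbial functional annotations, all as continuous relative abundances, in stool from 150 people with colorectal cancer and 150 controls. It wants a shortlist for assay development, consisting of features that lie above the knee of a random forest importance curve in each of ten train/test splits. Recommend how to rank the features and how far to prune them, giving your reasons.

Model answer. The familiar objection to Gini importance, that it favours variables with many distinct values, chiefly concerns mixtures of categorical and continuous predictors, and these are all continuous.

More consequential is that a feature's fate depends on its worst showing. Any procedure of this sort rewards steadiness of rank as well as strength. For illustration, a candidate with an independent 80% chance of passing each time passes all ten only about 11% of the time. Predictive performance can conceal the attrition when the candidates are redundant.

Here the passes are the ten knee cutoffs, and the redundancy comes from correlated annotations. An unsteady score could leave the team with good cancer classifiers and nothing to build an assay on.

Which score is steadier has to be learned from data. Averaged Gini can retain a consensus where SHAP retains little or none, despite comparable accuracy, although this does not make its markers truer. Findings across laboratories are mixed, and the team should compare the two metrics' selection frequencies on identical splits.

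The starting procedure is to fit 20 forests per training set, each with its own seed and held-out validation subset, average the normalised Gini vectors, and retain features above the knee. This is repeated on the survivors for at most five rounds, recording lists and median AUC. If the best-scoring round yields very few features, the team should inspect earlier rounds, because readily separated classes allow informative annotations to be lost without lowering AUC.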